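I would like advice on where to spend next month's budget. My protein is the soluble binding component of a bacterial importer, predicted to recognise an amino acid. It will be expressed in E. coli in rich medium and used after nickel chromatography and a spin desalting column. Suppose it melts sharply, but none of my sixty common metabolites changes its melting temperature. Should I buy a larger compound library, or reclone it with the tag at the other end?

What catches my eye is that a likely amino acid binder would go from a host full of amino acids to your assay with so little cleanup. Tight binders of common metabolites can screen flat after ordinary purification, yet shift by about 10 °C after exhaustive dialysis. That rests on thin evidence, chiefly one arginine-binding protein, but a bigger library would be wasted if your ligand is already among the sixty. Recloning would send you through the same purification again.

Hold off on both. Put your existing protein through four consecutive dialysis steps with strong agitation, then repeat the original panel. Retained host ligand is one possible culprit, and interference from imidazole or nickel is another. Dialysis addresses either, so do it even though added ligand ought to stabilise an occupied protein. Rescue is not guaranteed, but finding out costs only a few days and some material.

If a shift above about 2 °C appears, confirm it by isothermal titration calorimetry. If the protein stays unresponsive, leave its ligand unassigned and buy the larger library.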